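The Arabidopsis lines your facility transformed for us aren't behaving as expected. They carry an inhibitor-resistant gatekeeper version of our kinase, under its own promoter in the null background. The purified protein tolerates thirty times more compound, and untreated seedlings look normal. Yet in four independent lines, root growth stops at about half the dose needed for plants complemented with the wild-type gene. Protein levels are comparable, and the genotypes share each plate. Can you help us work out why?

My best bet is that your mutant is a weakened kinase. Seedlings could grow normally by relying more on a backup kinase, then become hypersensitive when the compound inhibits that backup. This needs testing, and it leaves open whether the compound acts on target in wild type. Four lines with comparable protein make insertion effects unlikely.

Compare how well equal amounts of the purified proteins phosphorylate a separate substrate without inhibitor. Normalised inhibition curves hide a slow enzyme, and so can autophosphorylation or ATP consumption assays.

Meanwhile, plate the null, Col-0 or your equivalent, and both complemented genotypes on a twofold dose series. Transfer five-day-old seedlings, keep DMSO constant, and measure new growth after three days relative to each genotype's vehicle control. Sequence the transgene alongside, since all four lines could share a construct error.

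- If the null is at least as sensitive as the mutant lines, a weakened kinase fits. The fix is another substitution that preserves activity, ideally paired with a more selective inhibitor.
- If the null barely responds despite growing well enough to measure, the effect is probably on target, and the resistance may vanish at cellular ATP levels. Gatekeeper changes can weaken ATP binding, leaving less competition against the inhibitor, although reversing a thirtyfold advantage would take a large defect. Measure the ATP Km, repeat both IC50s at 1 to 2 mM ATP, and choose replacements under those conditions.
- If the null responds like the wild-type complement and only the mutant lines are hypersensitive, the mutant's continued activity may be harmful during treatment. Some gatekeeper substitutions are activating, so look for raised substrate phosphorylation and, if you find it, try a resistance mutation elsewhere in the pocket.

Before retransforming, test your compound against likely backups, starting with root-expressed paralogues and pathway partners with small gatekeepers. If available, plate a selective inhibitor of the suspect, a second inhibitor of your kinase that spares the suspect and that the mutant protein resists, an inactive analogue and an unrelated growth inhibitor. Hypersensitivity to only the first supports compensation.

If the original compound proves too unselective, an analogue-sensitive allele with a glycine or alanine gatekeeper is a good fallback. Check that it retains substrate phosphorylation and complements the null, then use 1-NM-PP1 at a dose that leaves control roots unaffected.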